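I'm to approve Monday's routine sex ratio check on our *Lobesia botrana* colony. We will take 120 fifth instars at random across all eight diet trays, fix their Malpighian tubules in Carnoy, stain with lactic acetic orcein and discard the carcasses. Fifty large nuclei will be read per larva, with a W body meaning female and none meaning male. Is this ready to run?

Unrepresentative sampling is the usual objection, but random picks from every tray take care of that. I'm less comfortable that one of our two answers rests on seeing nothing. That works only while the marker is dependable, and cells can reorganise as they mature. If they stop displaying it, reading more of the same cells just repeats the mistake.

Our marker is the clump of W copies, so any female without a visible clump would go down as male. We could end up hunting for a cause of female mortality in a healthy colony.

I would have guessed that larger nuclei, with more copies, give a larger body. In *L. botrana* they don't. It is clear in third instars, tiny or absent in highly polyploid fifth-instar nuclei, and fragmented in adults. Transcription on the W might be responsible, but that hasn't been shown. Either way, Monday's negatives would not establish males, however good the slides.

So the plan needs amending. We will check each larva for testes or ovaries before discarding anything. A consistent body will count as female even if small, and a negative without identifiable gonads will be undetermined. Those animals stay in the total: with F females and U undetermined, I'll report a female fraction between F/120 and (F+U)/120. For future chromatin checks, I'll schedule third instars, with independently sexed controls of the same age.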